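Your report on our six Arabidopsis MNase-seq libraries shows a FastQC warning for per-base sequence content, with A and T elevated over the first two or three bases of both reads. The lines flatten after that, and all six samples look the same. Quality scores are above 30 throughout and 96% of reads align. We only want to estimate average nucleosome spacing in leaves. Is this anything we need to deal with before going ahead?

No, you can go ahead. MNase prefers to cut next to A and T, and both reads begin at a cut site, so this is the expected signature of the enzyme. FastQC warns because it assumes a random base composition at every position. With the same pattern in all six libraries, high quality scores and 96% alignment, nothing here suggests a problem.

Leave those bases on. They are real genomic sequence, and trimming them would move the fragment ends without removing the cutting preference. That preference can affect apparent occupancy at individual sites, but has little effect on spacing averaged over many nucleosomes.

For the estimate, keep properly paired, confidently mapped nuclear fragments of about 130–170 bp, excluding chloroplast and mitochondrial reads. Calculate the distribution of distances between fragment midpoints out to about 1 kb, then regress the successive peak positions against peak number. The slope is your nucleosome repeat length, which should be roughly 180–190 bp in Arabidopsis leaves. Do this separately for each library to get an error estimate, and glance at the insert sizes if one disagrees, since digestion extent can shift the result slightly.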